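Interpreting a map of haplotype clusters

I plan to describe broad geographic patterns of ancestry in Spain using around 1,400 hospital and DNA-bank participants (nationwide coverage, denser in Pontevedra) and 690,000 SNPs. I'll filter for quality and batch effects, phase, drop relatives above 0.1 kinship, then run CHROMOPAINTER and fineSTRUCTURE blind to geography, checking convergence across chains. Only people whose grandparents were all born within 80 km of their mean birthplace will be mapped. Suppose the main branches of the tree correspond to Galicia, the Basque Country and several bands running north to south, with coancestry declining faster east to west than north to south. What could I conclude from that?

Let's follow the haplotypes from recruitment to the map. Dense sampling in Pontevedra gives us more power to split clusters there, and more local donors to copy from. That can affect Galicia's subdivision and branching order, but it would hardly create parallel bands across the rest of Spain.

Next come genotyping and phasing. To draw those bands, errors would have to survive filtering and track grandparental birthplace over several regions. That is unlikely, and the clustering never sees geography.

Finally, the 80 km rule leaves people of mixed regional origin off the map. This sharpens the picture relative to today's population, but the rule has no preferred direction, so it cannot readily explain the faster east-west decline.

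We can conclude that locally rooted Spaniards show real geographic structure, reflecting roughly their grandparents' generation, with distinguishable Galician and Basque groups and more shared ancestry along the north-south axis. That is consistent with historically greater gene flow north-south than east-west, including southward resettlement during the Reconquista. The map alone does not establish the date, direction or cause of that movement, and we should read the tree as a summary of similarity, without treating its branches as successive population splits or large genetic differences.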